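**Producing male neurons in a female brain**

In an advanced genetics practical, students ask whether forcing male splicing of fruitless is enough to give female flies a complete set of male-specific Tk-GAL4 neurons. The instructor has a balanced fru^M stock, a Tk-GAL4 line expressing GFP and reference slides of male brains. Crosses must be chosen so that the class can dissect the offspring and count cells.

Introduce the fru^4-40 deficiency into the GFP line beforehand, then cross to fru^M and select fru^M/fru^4-40 daughters. These develop the male complement, about five or six cells per hemibrain. Crossing the existing stocks directly yields fru^M/+ daughters, whose incomplete clusters would wrongly suggest that FruM is insufficient. Although both genotypes have one FruM-producing copy, they must be scored separately. Compare them with ordinary females and with +/+, +/fru^4-40 and fru^M/fru^4-40 males. Avoid refining the label with fru^FLP, since that insertion partly reduces fru function and changes the genotype under study.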